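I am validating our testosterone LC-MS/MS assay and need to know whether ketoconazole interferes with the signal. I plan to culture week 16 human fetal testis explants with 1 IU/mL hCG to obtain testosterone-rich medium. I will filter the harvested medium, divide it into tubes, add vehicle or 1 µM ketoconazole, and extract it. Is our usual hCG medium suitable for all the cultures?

Keep hCG in all the cultures as planned. It can mask suppression when ketoconazole acts on living tissue, plausibly because stimulation offsets partial enzyme inhibition. Your drug goes into filtered medium after synthesis has ended, so there is no suppression to mask. Compare testosterone readings and internal standard signals between matched tubes as usual. If you later treat the explants themselves, move hCG to a separate arm. Laboratories differ on this effect, so check suppression with and without hCG at that stage.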